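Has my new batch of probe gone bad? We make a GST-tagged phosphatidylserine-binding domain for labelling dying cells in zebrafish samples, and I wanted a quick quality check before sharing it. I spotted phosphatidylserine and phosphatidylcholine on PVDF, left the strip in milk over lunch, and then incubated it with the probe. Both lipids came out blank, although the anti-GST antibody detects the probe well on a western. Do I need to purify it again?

**Best answer:** Keep the batch, and try a new strip with the probe already mixed into the milk. Prepare 5% skimmed milk in PBS with 0.1% Tween 20 that day, add probe to 1–5 µg/mL, and drop in the dried strip without blocking it first. After 1.5 hours of rocking at room temperature, wash four times for 10 minutes and use your antibodies as before.

That lunchtime soak is enough to make your negative unreliable. Although it is routine for westerns, advance blocking can wipe out a genuine phosphatidylserine signal. The suggested reason, which has not been proved, is that milk proteins settle over the small head groups. A probe present from the start gets a chance at them, and background generally stays low because the milk is in such excess.

Only a few lipid–protein pairs support this advice, so run a pre-blocked twin with the same probe incubation and photograph both together. Keep phosphatidylcholine as your negative, and add solvent, GST-only and known-binder controls. If the strip is still blank, try liposome sedimentation before discarding anything.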